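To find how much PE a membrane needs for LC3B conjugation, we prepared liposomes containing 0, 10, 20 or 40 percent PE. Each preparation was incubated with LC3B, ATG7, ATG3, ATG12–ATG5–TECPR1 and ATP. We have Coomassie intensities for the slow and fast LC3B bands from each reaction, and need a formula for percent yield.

The customary ratio, fast/total, can overcount product because ATG7 also makes AMPylated LC3B, which can migrate with LC3B-II. Thus,

fast = lipidated + AMPylated.

One measurement cannot determine two unknowns. Only the lipidated form sediments with liposomes, so centrifuge fresh, detergent-free reactions (about 180,000 × g, 30 minutes), giving

fast in pellet = lipidated.

With matching proportions of pellet and supernatant loaded, it follows that

**yield (%) = 100 × fast in pellet / total LC3B in both fractions.**

Verify this by withholding ATG3, which leaves only the AMPylated term. Withholding ATP erases both terms and cannot expose the error.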